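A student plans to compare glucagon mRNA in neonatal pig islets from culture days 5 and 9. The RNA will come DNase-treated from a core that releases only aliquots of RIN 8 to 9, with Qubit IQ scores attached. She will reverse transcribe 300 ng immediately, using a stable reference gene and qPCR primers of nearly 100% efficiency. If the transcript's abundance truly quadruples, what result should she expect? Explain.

Model answer: Genomic DNA is an unlikely complication, given the DNase treatment. The design does resemble one in which a reassuring score conceals unequal damage between time points. That happens when broken RNA is present and only a test that misses it is consulted. Islet RNA from days 0 and 1 must be presumed degraded, at about RIN 2 to 3, and IQ can pass it despite poor amplification, creating a false rise.

These aliquots, however, qualify by RIN, the electrophoretic integrity number against which IQ would itself be judged. Both groups have good and similar integrity, so nothing depends on the dye score.

She should proceed as planned and read the result normally. Four times the template saves two doublings, so the normalized glucagon Ct should be about two cycles lower on day 9.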